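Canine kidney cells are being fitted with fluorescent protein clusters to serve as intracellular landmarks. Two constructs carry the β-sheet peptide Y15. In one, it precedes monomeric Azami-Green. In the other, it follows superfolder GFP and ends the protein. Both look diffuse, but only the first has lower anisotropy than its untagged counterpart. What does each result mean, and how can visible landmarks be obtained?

Polarized light preferentially excites suitably oriented fluorophores. Fluorescent proteins tumble slowly, so their emission remains polarized. Subtract untransfected-cell background from each channel and correct detector bias with G. The polarized excess is then I∥ − G·I⊥. Total emission has one parallel and two perpendicular components, giving

r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥).

Energy transfer between neighbors scrambles polarization. Thus r reports nanometer proximity, whereas puncta require much larger structures, apparently cross-linked through the cargo's own oligomerization. Images alone therefore miss small clusters.

It follows that the monomeric fusion probably assembles but lacks cross-links. Substitute tetrameric Azami-Green to obtain landmarks.

Superfolder GFP already dimerizes weakly, and its unchanged r points to failed assembly. Y15 can work poorly at the extreme C-terminus, so use Y15, glycine linker, GFP, or append HA after the existing tag. Success should roughly halve r.

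This placement rule cannot be derived, and its empirical support is limited. Compare all three layouts at matched expression, include untagged and central-proline controls, and confirm by pelleting lysates.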